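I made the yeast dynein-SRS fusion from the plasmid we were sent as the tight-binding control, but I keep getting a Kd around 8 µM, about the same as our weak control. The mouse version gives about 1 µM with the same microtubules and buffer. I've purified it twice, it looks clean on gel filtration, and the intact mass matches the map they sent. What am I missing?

My best bet is that the yeast construct holds its stalk in a weak-binding register. Affinity depends on how the two stalk helices line up, which is set by their junctions with SRS. Dyn1 3019–3309 gives the tight 85:82 register, whereas 3015–3309, just four residues longer, gives the weak 89:82 register but is sometimes labeled 85:82. Your mass shows that the protein matches the map, but the map could describe a weak variant or a misplaced junction. Either would look clean on gel filtration.

Check those boundaries before purifying again. Align the translated map with your tight mouse construct and weak control, then count the residues from each SRS junction to the conserved proline at that end of the binding domain. In the usual mouse naming, 22:19 and 85:82 are tight, with the first helix three residues longer than the second, whereas 26:19 and 89:82 are weak. Compare the binding domain with wild-type yeast Dyn1 for mutations too, and ask the sender what Kd they measured for this exact plasmid, and in which buffer.

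If the count is off, request or make 3019–3309. Even that stalk can slip, so for full strong binding, add K3077C and A3250C, form the disulfide and keep buffers non-reducing. If you don't need the native stalk, another option is to graft Dyn1 3097–3220 directly onto SRS's own coiled coil (23 outgoing and 29 return residues, no linkers), which should give a Kd near 1 µM. Check either by pelleting.

Less likely, the yeast domain simply binds more weakly in your buffer. Compare your protein with a matched yeast weak-register fusion and, if available, nucleotide-free monomeric yeast motor. If yours clearly beats the yeast weak version, it may be working properly. If they bind alike while the motor binds tightly, the fusion design is the likely fault. Use about 0.5 to 30 µM polymerized tubulin and include a tube without microtubules, because an 8 µM Kd is poorly defined by a short titration.

Meanwhile, use the mouse fusion as your tight control, or the nucleotide-free motor if it must be yeast.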